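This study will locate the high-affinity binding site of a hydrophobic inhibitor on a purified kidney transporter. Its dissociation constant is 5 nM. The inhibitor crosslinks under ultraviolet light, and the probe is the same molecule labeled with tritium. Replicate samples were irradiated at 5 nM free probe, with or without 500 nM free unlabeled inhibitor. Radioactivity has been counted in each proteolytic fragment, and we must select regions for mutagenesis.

Competition reduces labeling only as far as the competitor displaces the probe. Real sites can escape when a weak parent faces a tighter-binding analog, or fits beside it in the pocket. Here the two are chemically identical, so they have the same affinity and binding position. At the site sought, probe occupancy should fall from 1/2 to 1/102, leaving about 2% of specific labeling. We will therefore apply the standard protection filter, taking reproducibly protected fragments forward for mutagenesis and treating the remaining radioactivity as background.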